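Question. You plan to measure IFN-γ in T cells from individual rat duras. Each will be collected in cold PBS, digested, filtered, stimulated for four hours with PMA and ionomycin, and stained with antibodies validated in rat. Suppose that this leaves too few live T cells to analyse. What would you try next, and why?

Model answer. Poor antibody recognition is unlikely, since the clones are validated in this species. However, a functional test follows directly on tissue disruption, and newly injured cells often underperform. Pancreatic slices, for instance, respond less to glucose on the day of cutting than after a rest, probably through transient stress.

Here, digestion may leave T cells less able to survive stimulation, making the dura seem poorer in them than it is.

I would reverse the steps. In mouse dura, stimulating before digesting reportedly improves viability, although the evidence is thin and its extension to rat is a suspicion. Incubate whole duras for four hours at 37°C with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A, then digest for 30 minutes. Process matched duras in the original order. Adopt the reversal if it raises absolute live T cell counts and gives clear IFN-γ staining above a dura given brefeldin A alone.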